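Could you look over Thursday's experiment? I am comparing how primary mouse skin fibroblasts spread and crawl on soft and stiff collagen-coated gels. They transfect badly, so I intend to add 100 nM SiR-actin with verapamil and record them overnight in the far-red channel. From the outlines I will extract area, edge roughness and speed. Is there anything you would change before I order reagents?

Order SiR-XActin instead. Add 0.5–1 µM about two hours before recording, skip the verapamil, and leave the probe in, because it washes out quickly. It binds actin far more weakly than SiR-actin, which stabilises filaments and could alter the very edges you are measuring. In HeLa cells, six hours at your dose can produce blebs and aggregates, and adding verapamil can bring on blebbing within an hour. Fibroblasts may respond differently, so first compare stained and solvent-only cells in transmitted light for the full staining and recording period.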